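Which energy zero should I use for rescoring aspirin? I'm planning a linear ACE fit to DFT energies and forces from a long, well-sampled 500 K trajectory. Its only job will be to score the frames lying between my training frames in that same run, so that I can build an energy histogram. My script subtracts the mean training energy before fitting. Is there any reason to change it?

Keep your script. The energy reference becomes a concern when ACE has to extrapolate. For example, a mean-referenced fit gives a false energy drop when azobenzene is twisted past its training angles, and fixing the one-body terms to isolated-atom energies is worth a little test accuracy there.

Your frames come from the same well-sampled run as your training set, so you are interpolating. Held-out error measures exactly what you need, and mean-centering tends to make it slightly lower. Subtract the mean, fit energies and forces, add the mean back to the predictions and build your histogram.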